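When does an inhibitor misreport its target's job? Methotrexate blocks folate metabolism, which helps stressed insulin-producing cells recover from oxidation. Given for hours, it hides that contribution, possibly because it also stops the cells enlarging the cofactor pool that needs restoring.

Blocking N-type calcium channels ought to lessen calcium entry into a neuron's dendrites. Entry can rise instead, because these channels activate potassium channels that shorten each electrical spike. In both cases, one readout appears to sum two actions.

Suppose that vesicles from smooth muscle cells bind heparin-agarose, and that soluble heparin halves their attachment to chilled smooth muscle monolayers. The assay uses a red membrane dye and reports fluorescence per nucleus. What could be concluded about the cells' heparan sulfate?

Here too, one agent may do several things. Heparin is the inhibitor, and its second action could be covering other binding partners or clumping vesicles. Crediting half the attachment to heparan sulfate could therefore get even the sign wrong.

Heparan sulfate can hinder attachment despite such a result: stripping it from fibroblasts or their vesicles can increase binding 2- to 2.5-fold. Findings vary between laboratories, so for muscle this is a suspicion to test.

Conclude only that heparin inhibits. Then compare heparinase-treated and mock-treated samples, digesting cells and vesicles separately and verifying removal. Choose imaging settings on a digested sample, leaving room for five times the control signal. A fall supports an attachment role, and a rise supports a barrier.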